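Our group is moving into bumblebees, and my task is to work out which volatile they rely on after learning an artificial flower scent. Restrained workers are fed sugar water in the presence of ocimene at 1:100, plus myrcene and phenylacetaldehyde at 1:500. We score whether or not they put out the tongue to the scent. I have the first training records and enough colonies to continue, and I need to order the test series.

If I just split the scent into its parts at their original strengths, workers may answer all three. A faint memory can be enough when the odour is strong, and my binary score would conceal the difference. I need a common level tenfold under 1:500, so each volatile gets prepared at 1:5000, 1:500 and 1:100.

That margin has only slim support, and in honeybees, so I will try it on a small batch first. Uniformly high responses mean diluting again, while uniform failure means trying something in between. Separate workers must also be able to learn and discriminate each volatile at the lowest level.

Then I will train at least 30 workers and give unrewarded tests from 1:5000 upwards, randomised within levels, with short rewarded scent trials between them. For workers still answering the full scent, I will report proportions, Cochran's Q and McNemar comparisons against that scent at 0.05/9. The volatile that keeps its response when dilute is my best candidate. Rotating the dominant volatile in further groups will show whether concentration explains its lead.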